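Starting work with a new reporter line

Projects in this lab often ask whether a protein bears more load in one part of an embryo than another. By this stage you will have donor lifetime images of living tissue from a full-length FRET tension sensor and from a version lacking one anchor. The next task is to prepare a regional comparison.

The anchorless version has yet to be shown to represent the unloaded sensor. Such constructs normally give higher FRET and shorter lifetimes, including in embryos. Nesprin-2G and NEMP1 controls can do the opposite in mouse embryos, and how widely this happens is unknown.

1. **Separate tissue glow.** Fit two exponentials to the whole field, fix the fast lifetime for individual structures, and record the slow one. Averaging them would fold probable autofluorescence into your answer. Use one exponential if a second is unsupported.
2. **Measure donor-only tissue.** It should read longest, and gives E = 1 − τ(sensor)/τ(donor-only). It cannot locate zero force.
3. **Inspect the control's localisation.** Different surroundings can alter lifetime without force.
4. **Measure the control in every region.** A pattern appearing in both constructs is suspect.
5. **Compare means.** A longer-lived control is unsuitable for subtraction, but proves neither compression nor sensor failure.
6. **Perturb the full-length sensor.** This is the direct test of force dependence. Rho-kinase inhibition should lower lifetime relative to vehicle. Stretch may raise it or merely widen its distribution.
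7. **Report differences within that sensor, with embryos as replicates.** These references supply no piconewton calibration.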